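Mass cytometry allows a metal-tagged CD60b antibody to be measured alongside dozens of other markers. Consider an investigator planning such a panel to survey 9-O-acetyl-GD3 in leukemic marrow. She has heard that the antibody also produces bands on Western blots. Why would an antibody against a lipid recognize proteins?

The likely reason is that lipids and proteins can display similar O-acetylated sugars. Pre-B leukemia blots show numerous reactive bands, and one near 100 kDa contains nucleolin, some of which bears 9-O-acetyl sialic acid. Alternatively, the antibody might bind denatured protein regardless of acetylation, which would say little about intact cells.

A mass cytometer counts the tag wherever the antibody binds, so proteins may contribute an unknown amount. Label the channel as CD60b reactivity, and require confirmation in a lipid extract before stating that the marrow contains the ganglioside.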